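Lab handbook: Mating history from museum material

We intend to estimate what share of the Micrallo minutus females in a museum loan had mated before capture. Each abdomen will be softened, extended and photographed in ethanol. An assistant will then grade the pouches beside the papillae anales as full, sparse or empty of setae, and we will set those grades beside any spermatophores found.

1. Grade both pouches from photographs taken while the terminalia are still retracted. A full pouch loses most of its loose setae upon extension, so the planned images would put it in too low a grade.

2. With the first filled specimens, take matching pictures after handling in ethanol alone and after extension, and count what drops at each stage. If extension itself does the expelling, as seems likely, the middle picture will still show a full pouch.

3. Try catching each side's escaping setae for storage in its own labeled vial, since their origin decides what the grades mean. Keep separate dishes and tools for males to exclude contamination.

4. Compare length, thickness and shape against setae from both sexes, and examine the pouch lining for sockets. If the favored reading is right and males leave the setae during copulation, a full pouch is evidence of mating. If the female grows them, it is not.

5. Report pouch grades separately from spermatophores, because an empty pouch does not establish virginity. Use setae in the mating estimate only if the comparison supports a male source.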